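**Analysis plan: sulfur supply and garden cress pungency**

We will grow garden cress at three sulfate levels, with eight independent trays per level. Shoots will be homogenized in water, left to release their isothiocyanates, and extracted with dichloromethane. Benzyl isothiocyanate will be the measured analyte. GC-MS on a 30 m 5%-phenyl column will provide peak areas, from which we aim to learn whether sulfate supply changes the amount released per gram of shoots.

**Choice of oven program.** We will use a conventional temperature ramp. Such a ramp can compromise the quantification of sulforaphane, which oven heat converts to 3-butenyl isothiocyanate within the column. The remedy for that compound is to hold at 150 °C through its elution. The reaction involves loss of a sulfoxide-bearing group, however, and benzyl isothiocyanate has none. This assay therefore has no need for the extended hold.

**Procedure.**

1. We will weigh the shoots from each tray and use the same water ratio, incubation time and solvent volume throughout. Extracts will be dried over anhydrous sodium sulfate and kept cold in sealed vials.
2. Every extract and calibrant will receive 2,6-dimethylphenyl isothiocyanate at a fixed concentration as the internal standard.
3. Injections will be made at 225 °C with a 20:1 split. The oven will remain at 60 °C for 1 minute and then rise at 10 °C/min to 280 °C. The transfer line will be set to 280 °C.
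4. The analyte will be identified by agreement with an authentic standard in retention time and mass spectrum.
5. Six calibration levels will relate the analyte-to-internal-standard area ratio to concentration. Extracts above that range will be diluted and reanalyzed, with the internal standard concentration maintained.
6. Samples will be injected in random order, with a blank and a check standard after every eight. Spiked homogenates will be used to assess recovery.
7. The amount released per gram will be calculated as concentration × extract volume × dilution factor ÷ fresh shoot mass.

**Comparison.** The tray will be the experimental unit. We will compare sulfate levels by one-way analysis of variance and report differences with 95% confidence intervals. All samples will be run on the conventional ramp.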